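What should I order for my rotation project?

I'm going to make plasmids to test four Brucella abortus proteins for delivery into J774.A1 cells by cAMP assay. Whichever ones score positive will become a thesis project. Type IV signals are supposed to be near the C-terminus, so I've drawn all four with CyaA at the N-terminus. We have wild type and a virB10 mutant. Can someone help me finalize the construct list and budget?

All four of your designs put the reporter on the same end, and that could cost you a good thesis candidate. Sparing the presumed signal sounds safe, but the Brucella effector BtpA reads efficiently only with CyaA on its C-terminus. Switching everything over is no solution, since that position lowers the signal from BtpB.

Budget for eight plasmids, with CyaA before and after each protein in one backbone. The constitutive bcsp31 promoter will do. Putting each into wild type and the virB10 mutant makes sixteen strains, plus controls. You'll need CyaA alone, a known substrate such as BPE123–CyaA, uninfected wells, and anti-CyaA antibody to confirm expression.

Read each fusion separately. One that beats background and clearly drops in the mutant is enough to keep the protein. If you only finish one orientation and it's negative, write "inconclusive" even if the band is beautiful. For double negatives, check fusion integrity and calmodulin-stimulated activity in bacterial lysate before writing "not detected." Order the primers for all eight now so you can clone them in parallel.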